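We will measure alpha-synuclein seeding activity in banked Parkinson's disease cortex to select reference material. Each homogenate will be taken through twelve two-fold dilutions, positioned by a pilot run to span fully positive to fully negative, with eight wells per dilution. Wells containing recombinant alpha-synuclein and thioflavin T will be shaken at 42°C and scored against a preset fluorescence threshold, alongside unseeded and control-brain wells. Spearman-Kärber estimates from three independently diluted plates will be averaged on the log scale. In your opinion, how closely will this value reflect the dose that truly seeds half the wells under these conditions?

If the reported dose proved wrong despite clean unseeded and control-brain wells, the fault would have to lie in the calculation or in the dilution of the seeds, since negative controls test neither.

The calculation might seem too coarse, because Spearman-Kärber gives the same value to any plates with the same total of positive wells. However, one additional positive well moves the estimate by only an eighth of a doubling, about 9% or 0.04 log10. If seeds enter wells randomly and independently, sampling alone gives a standard error of roughly 0.11 log10 per plate, or 0.06 across three. The steps would need to be several times larger to limit precision.

The formula also estimates the mean of the log-dose response distribution, which equals the halfway point only for a symmetrical curve. For a single-hit curve, it gives about 0.56 seeds per well against a true halfway dose of 0.69. Averaging does not remove this offset of roughly 20%, but it is small and would be shared by samples with similar curves. Spanning fully positive to fully negative avoids the larger error caused by truncation.

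The remaining possibility is that fibrils clump or stick to plastic during transfers. Clumping would usually show as irregular positives and disagreement between independent series. Consistent loss is harder to see, but a twofold error would require losing roughly 10% at each of six or seven transfers. That is possible, although nothing here points to it, and thorough mixing in low-binding tubes makes it less likely.

The average should therefore reflect the true half-seeding dose closely, probably within roughly 0.1 to 0.2 log10, or about 1.5-fold, with a slight tendency to overstate potency. That is adequate for selecting reference material under these conditions and separating homogenates that differ severalfold, although those within about 1.5-fold should be treated as similar.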